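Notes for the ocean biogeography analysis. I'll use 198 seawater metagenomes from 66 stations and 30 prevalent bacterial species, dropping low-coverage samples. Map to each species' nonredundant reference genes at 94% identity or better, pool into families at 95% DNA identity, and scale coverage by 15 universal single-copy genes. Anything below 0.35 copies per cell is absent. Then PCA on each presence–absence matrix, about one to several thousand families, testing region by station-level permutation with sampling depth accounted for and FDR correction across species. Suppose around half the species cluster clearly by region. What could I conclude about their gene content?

The first thing to settle is what a difference in the matrix represents. Scaling by single-copy genes converts coverage to approximate copies per cell, so a species simply being more abundant in one region should not make its genes look more often present. Dropping low-coverage samples and accounting for depth address missed detections. Permuting stations avoids treating samples from one station as independent, and FDR correction makes about 15 positive species out of 30 far more than chance would plausibly supply.

Could the 95% family cutoff be creating the structure? A stricter cutoff would split more variants into separate families, while a looser one would merge them, so the number of variable families and perhaps a few borderline species would change. However, the same definition applies to every sample and takes no account of location. For a family to be present in one region and absent in another, the underlying sequences still have to differ geographically. To turn the result into a story about minor allelic variation, ordinary variants of shared genes would have to be split on a large scale. Within a species, most shared genes are more than about 95% identical, so they pool together, and mapping at 94% tolerates similar variation. Some unusually divergent versions will score as separate or absent families, but those are real sequence differences too. The cutoff sets the resolution of the analysis and is unlikely to account for clear clustering across hundreds or thousands of families.

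I could therefore conclude that **about half of these prevalent species have regionally structured gene content**, with populations of the same species carrying different sets of gene families, defined at 95% identity, in different regions. The PCA loadings will identify the families contributing most. The remaining species show no detectable structure at this resolution, and either local selection or limited dispersal could underlie the structure in those that do.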